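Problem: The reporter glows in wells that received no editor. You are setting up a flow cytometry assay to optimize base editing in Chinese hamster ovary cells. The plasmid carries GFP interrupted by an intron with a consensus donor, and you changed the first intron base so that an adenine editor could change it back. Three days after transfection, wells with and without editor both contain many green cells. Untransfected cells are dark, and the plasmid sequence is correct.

Likely cause: The reporter was never off. One donor substitution can cripple a natural gene, but in a transfected reporter with consensus flanks it leaves a substantial green population, sometimes near the parent's. The flanks probably maintain pairing with U1 snRNA, and abundant plasmid lets imperfect splicing carry cells over the gate. Moving the mutation to the second intron base will not help. You need two hits.

Remedy:

1. Compare the last exon base, the two donor bases, and intron positions three to six with consensus.

2. Add a second hit by changing the other donor base or altering one flank. This is the essential repair. For a permanently dark control, change both donor bases. Avoid altering both flanks in a sensor, since that can silence even a canonical donor.

3. Arrange for one edit to remove one hit. The product can keep a single donor substitution, provided its flanks are intact.

4. Clone several off candidates and their expected edited products. Transfect each without editor, with a transfection marker, and run the parent alongside. Keep pairs whose off state is at background and whose on state is strong.

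5. Divide the percentage positive with editor by the percentage positive for the cloned on state, using identical gates. Report intensity too, because the percentage can saturate.

6. Confirm that nickase or nuclease alone gives no signal. Sequence edited reporters, then clone and test any bystander products, since changes in the neighboring exon can destroy fluorescence.

These rules rest on one intron overexpressed in human and mouse cells, so step 4 is your check that they hold in hamster cells. Green cells do not prove normal splicing efficiency or use of the intended junction. Examine the RNA if either matters.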